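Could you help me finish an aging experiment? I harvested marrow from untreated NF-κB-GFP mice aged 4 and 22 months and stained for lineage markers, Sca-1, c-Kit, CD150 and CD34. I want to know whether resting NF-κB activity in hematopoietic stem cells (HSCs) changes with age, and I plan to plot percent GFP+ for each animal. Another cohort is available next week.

Use next week's cohort for endogenous measurements, and let those decide the answer. Your percentage could drop even as signaling climbs, possibly because GFP misses weak chronic activity and strongly activated old HSCs differentiate out of your gate.

In fresh cells, measure phospho-p65 (Ser536) in pooled lineage-negative Sca-1+ c-Kit+ (LSK) cells, plus Il6 mRNA and surface IL-6R and TLR4 in HSCs.

Before interpreting GFP, make three checks:

1. Split your existing files into HSCs (CD150+ CD34− LSK) and multipotent progenitors (CD34+ LSK). An HSC-specific shortfall appearing only at 22 months fits selective exit.
2. Culture LSK cells for eight hours with or without 200 ng/ml LPS plus 1 µg/ml Pam3CSK4. Poor induction suggests silencing or impaired signaling.
3. Plate 500 GFP+ or GFP− HSCs from each age in methylcellulose, replating 5,000 cells on day twelve. Calculate 1 − (GFP+ secondary colonies / GFP− secondary colonies).

If endogenous markers rise while GFP falls, intact induction and a larger replating deficit in old mice support loss of activated HSCs. Proving that would take fate tracing.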